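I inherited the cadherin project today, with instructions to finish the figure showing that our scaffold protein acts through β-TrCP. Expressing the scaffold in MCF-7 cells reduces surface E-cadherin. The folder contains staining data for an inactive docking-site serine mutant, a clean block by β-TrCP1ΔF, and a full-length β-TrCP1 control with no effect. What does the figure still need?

Both interventions disable one site, whoever normally binds there. Even with that inert control, I have only shown motif dependence.

I need to delete both β-TrCP paralogs, then restore one, testing wild-type and mutant scaffold against empty vector in each background. If the wild type's advantage vanishes and comes back on rescue, I can credit the ligase. If it remains, the motif probably has another role.

An effect surviving siRNA would leave me guessing, since residual receptor might suffice. Published evidence is narrow and conflicting, so I'll check in MCF-7 itself.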